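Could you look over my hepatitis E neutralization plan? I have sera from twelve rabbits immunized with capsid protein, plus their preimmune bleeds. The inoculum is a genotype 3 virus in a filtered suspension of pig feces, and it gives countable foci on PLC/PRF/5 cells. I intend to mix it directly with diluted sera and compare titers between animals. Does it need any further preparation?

You can go ahead as planned. Extra preparation is needed when a membrane hides the capsid, as it does in culture supernatant, even with ORF3-null virus released by PLC/PRF/5 cells. Such stocks require deoxycholate treatment and ultrafiltration. Your inoculum comes from feces, where the virus is shed naked after exposure to bile. Using PLC/PRF/5 cells for the readout does not change what the antibodies encounter beforehand. Incubate a fixed focus-forming dose with serial serum dilutions, include preimmune and virus-only controls, and report the reciprocal dilution that halves the count.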